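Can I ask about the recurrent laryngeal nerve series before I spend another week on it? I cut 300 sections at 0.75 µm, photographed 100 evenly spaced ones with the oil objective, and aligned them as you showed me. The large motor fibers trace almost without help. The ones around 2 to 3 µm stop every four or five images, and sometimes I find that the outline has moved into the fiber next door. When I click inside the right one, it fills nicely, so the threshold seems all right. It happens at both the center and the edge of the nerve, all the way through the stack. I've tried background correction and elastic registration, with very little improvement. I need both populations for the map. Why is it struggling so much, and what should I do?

Your images are most likely too far apart. Every third section gives 2.25 µm steps. Axons under about 4 µm need only wander or change shape slightly over that distance for the tracer to land on myelin or next door. Using every section triples the images, but each step fails so much less often that total corrections should fall. Fortunately, you've already cut the sections you need.

- Photograph the skipped sections across a 30-section stretch, realign, and compare total stops and swaps over that length on the same 20 small fibers.
- If they drop, even by a quarter or so, add the rest of the missing 200 images, keeping your large fiber traces as landmarks.
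- If trouble persists, check section order, limit the allowed movement and size change between images, and link ambiguous spots by hand.

Recheck your existing small fiber traces by running them backward through the full stack, since some will have switched neighbors without stopping.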